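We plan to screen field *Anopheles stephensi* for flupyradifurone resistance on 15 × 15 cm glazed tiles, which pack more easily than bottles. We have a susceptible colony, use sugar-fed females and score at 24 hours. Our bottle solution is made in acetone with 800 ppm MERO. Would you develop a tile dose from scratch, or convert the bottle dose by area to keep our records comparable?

Your recipe includes an adjuvant, and you are about to change the format in which it works. When a compound relies on an additive for its effect, equal amounts per square metre need not be equally active in two kinds of test. Your records could match on paper while measuring different things.

Conversion by area does work roughly for insecticides in plain acetone, such as bendiocarb. Those that need MERO can be some 10 to 200 times weaker on tiles, and the limited evidence puts flupyradifurone near the top of that range. The reason is unknown. At the converted dose, susceptible mosquitoes would survive, and you would record resistance that isn't there.

Start from scratch, and choose the MERO level first. With clothianidin, it influences potency much more on tiles than in bottles, and I would allow for the same with your compound. Try 2000 ppm, checking that your colony tolerates it without insecticide.

In that diluent, make eight fivefold concentrations starting at 10 mg/ml. Spreading 1.125 ml per tile gives 500 to about 0.006 mg/m². Dry for an hour and expose the susceptible colony for 30 minutes. Even the top dose may leave many survivors, so extend the series upwards if needed, fill in the transition, and stay with bottles unless mortality levels off near 100% on separately coated batches. Take twice the LC99.9 as your provisional discriminating dose, then run the colony and standard bottles beside your field samples, basing formal reports on the bottles.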